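Does a treatment that is still being applied still have its original effect? Often it doesn't.

Biotechnologists can turn down a gene in the marine microbe Schizochytrium by making its cells produce a small interfering hairpin of RNA. Even with production designed to be steady, the gene regains ground in older cultures, possibly because this organism cannot amplify the silencing signal.

Zebrafish larvae can likewise escape flavopiridol, a drug that stops an enzyme from tagging proteins with phosphate. After several days the tagging recovers despite fresh doses, perhaps because more enzyme is made. Anyone looking only then could doubt that the drug had blocked it.

The biology differs, but in both the early effect overpredicts the later one.

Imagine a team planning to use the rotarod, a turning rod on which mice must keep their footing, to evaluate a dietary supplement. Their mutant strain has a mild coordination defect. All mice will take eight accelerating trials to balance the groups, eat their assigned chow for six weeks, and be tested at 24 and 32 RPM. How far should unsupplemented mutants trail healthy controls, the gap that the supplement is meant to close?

Possibly not at all. The rod is the treatment being reapplied, and early falling is the effect that may fade, probably as the mutants gain skill. With no gap left to close, a useful supplement could look worthless. Nor is there a transcript or phosphate tag to reveal the fading, because time on the rod blends coordination with learning.

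Several practice trials, even on another protocol and shared by all groups, may hide a clear defect at every test speed. That has support in only one strain, so the team should pilot theirs, randomising mutants and controls to practice or none and testing at the same age. Meanwhile, they should plan to balance groups by litter, sex and weight, saving the first ride for the endpoint. Any null from practised mice should be labelled as such, and checked in naive animals or on an unfamiliar, rapidly reversing rod.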